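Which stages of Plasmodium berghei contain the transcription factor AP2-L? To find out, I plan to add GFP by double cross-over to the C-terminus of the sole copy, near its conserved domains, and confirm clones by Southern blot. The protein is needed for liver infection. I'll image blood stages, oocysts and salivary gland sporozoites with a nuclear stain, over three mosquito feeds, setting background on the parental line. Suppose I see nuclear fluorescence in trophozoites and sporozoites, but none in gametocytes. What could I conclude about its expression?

You could conclude that AP2-L is present in trophozoite and sporozoite nuclei, and is absent or below detection in gametocytes.

The fusion is expressed from the native promoter, the parental line accounts for autofluorescence, and a nuclear signal fits a transcription factor. Could GFP so near the conserved domains impair your only copy? It might, but to distort this pattern it would have to disturb the stages you are imaging. The known requirement is in the liver, after all of them, and a line that yields gametocytes and salivary gland sporozoites has completed the development you need. Even a weakened fusion should therefore report which of these stages contain the protein.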